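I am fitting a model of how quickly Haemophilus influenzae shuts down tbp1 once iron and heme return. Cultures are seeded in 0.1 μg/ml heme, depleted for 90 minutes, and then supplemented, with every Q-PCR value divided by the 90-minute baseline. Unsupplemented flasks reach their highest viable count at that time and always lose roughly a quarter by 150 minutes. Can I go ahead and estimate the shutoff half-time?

Best answer: A half-time fitted now could reflect a faulty baseline, which distorts every ratio. Heme-starved cells can yield RNA too erratic for Q-PCR even at peak counts, so that mild later loss makes your starting sample doubtful.

Rerun with a range of seed heme concentrations, expecting a sensitive strain to need around 2 μg/ml. Pick the lowest that keeps unsupplemented counts up through 150 minutes and retains clear tbp1 regulation. Before fitting, confirm that independent cultures agree in total RNA and transcript yields at every time, especially baseline. Plate counts cannot predict that spread.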